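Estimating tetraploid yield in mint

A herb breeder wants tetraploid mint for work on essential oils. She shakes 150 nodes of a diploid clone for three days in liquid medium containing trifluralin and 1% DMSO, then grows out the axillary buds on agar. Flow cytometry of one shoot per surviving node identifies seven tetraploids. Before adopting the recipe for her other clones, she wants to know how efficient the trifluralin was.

Repeat the treatment alongside equally many nodes shaken for three days in 1% DMSO without trifluralin, and measure ploidy identically in both groups. Shaking with solvent can itself yield tetraploids and mixoploids, even from diploid axillary buds, so a yield near 5% might owe nothing to the drug. Evidence for this background is limited, and it must be measured in each clone.

Calculate tetraploids per starting node, subtract the control yield from the treated yield, and attach a confidence interval. Credit trifluralin only with a clear excess. Until then, its contribution is unknown.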